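Catalase can shorten the growth delay caused by methylglyoxal

In bacterial broth cultures, 1 mg/mL catalase usually shortens the growth delay caused by reagent methylglyoxal (MGO), even with no honey present. The rescue is generally partial, and a catalase-only control cannot reveal it. Crediting everything catalase removes to the honey's peroxide could therefore overstate peroxide activity in MGO-rich honeys such as manuka.

One possible, untested explanation is that catalase protein binds MGO. Alternatively, catalase may remove peroxide that comes with the MGO stock or forms in the culture.

To measure delay, inoculate at 1,000 CFU/mL and read absorbance at 595 nm hourly for 24 hours. Delayed cultures usually reach normal density, so compare times to 10% of maximal absorbance.

Matched MGO controls are a workable check that detects the rescue, but not its cause. Dilute honey to 1–32% w/v and prepare matching MGO: 1% of a 1,000 mg/kg honey corresponds to 10 mg/L. Run replicates of both with and without 1 mg/mL catalase, alongside untreated, catalase-only and sugar-only controls. Compare doses that delay growth without preventing it. If catalase leaves the MGO delay unchanged, there is nothing to subtract. If it shortens that delay beyond replicate scatter, try a correction.

The first correction to try is a range, which allows for either cause. Take the hours catalase removes from the honey's delay as the upper estimate of peroxide's contribution. Subtract the hours it removes from the MGO delay for the lower estimate, stopping at zero. This correction is unvalidated. It assumes that delays add and that reagent MGO mimics MGO in honey, although manuka potency does not strictly follow MGO content.

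You can also try the least catalase that clears added peroxide from your honey broth, then repeat the check. Expect this to help only if binding contributes.

The rescue occurs with reagent MGO in rich broth. Whether it occurs within real honey, at lower catalase doses, on agar or in biofilms is not established. Delay is a useful readout for manuka against laboratory strains of Bacillus subtilis, Escherichia coli and Staphylococcus aureus. Pseudomonas aeruginosa is an exception: dilute manuka barely delays it, and with catalase it shows no clear MGO dose response. Compare minimum inhibitory concentrations there, but keep the MGO controls.

Keep the ordinary catalase comparison if your honey has negligible MGO, or if you only need to show that inhibition beyond the sugar control survives peroxide removal. Otherwise, report any MGO rescue beside your honey result and treat the apparent peroxide contribution as an upper estimate.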